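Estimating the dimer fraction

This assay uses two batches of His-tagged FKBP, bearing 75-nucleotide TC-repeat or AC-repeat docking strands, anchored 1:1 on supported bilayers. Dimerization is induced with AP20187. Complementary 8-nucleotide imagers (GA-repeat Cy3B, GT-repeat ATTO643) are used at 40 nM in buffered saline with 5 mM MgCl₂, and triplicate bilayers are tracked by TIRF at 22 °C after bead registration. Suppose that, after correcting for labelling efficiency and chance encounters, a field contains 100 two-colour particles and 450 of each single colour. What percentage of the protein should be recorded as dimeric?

Two-colour particles reveal only some of the dimers, because AP20187 pairs FKBP molecules regardless of their docking strands. With a 1:1 mixture and random pairing, half the dimers carry both colours and a quarter carry two copies of each single colour. Correcting for labelling efficiency and chance encounters does not by itself recover those same-colour pairs.

Imagers binding the wrong strand could make monomers look dimeric, but they would have to stay bound long enough to produce a sustained two-colour track. A GA imager on an AC repeat, or a GT imager on a TC repeat, mismatches at every other base. An 8-nucleotide duplex like that has negligible stability at 22 °C and 40 nM, even with 5 mM magnesium, so this should not affect the count.

Your 100 two-colour particles therefore imply another 50 dimers in each single colour, making 200 dimers containing 400 proteins. That leaves 400 monomers of each colour, so the field holds 1,200 proteins in total. Record about 33% of the protein as dimeric (400 of 1,200), noting that this assumes random pairing.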